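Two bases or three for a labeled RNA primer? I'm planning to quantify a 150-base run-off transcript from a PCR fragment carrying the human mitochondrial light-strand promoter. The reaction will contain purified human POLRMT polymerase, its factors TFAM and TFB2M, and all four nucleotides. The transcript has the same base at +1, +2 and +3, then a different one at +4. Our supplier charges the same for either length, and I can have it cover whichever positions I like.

Get three bases, covering +1 to +3. Dodging the repeat sounds safer, but with your proteins and promoter, given one nucleotide, that trimer primes efficiently and specifically. It is the dinucleotide that slips or makes a dead-end product, and a +2 to +4 trimer primes poorly. Whether those side products cost any yield in a full nucleotide mix is unresolved.

Use the +1 to +3 trimer at 10 µM, labeled with 5′ phosphorus-32. Keep free primer on your denaturing gel, and multiply the run-off's fraction of lane counts by 10 µM.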